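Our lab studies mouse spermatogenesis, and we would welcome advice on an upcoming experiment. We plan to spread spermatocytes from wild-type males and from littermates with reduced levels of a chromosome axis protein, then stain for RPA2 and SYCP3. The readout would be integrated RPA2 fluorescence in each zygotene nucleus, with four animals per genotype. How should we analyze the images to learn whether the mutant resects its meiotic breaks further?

Look at where the RPA sits before adding it up. In meiotic spreads of SK1 budding yeast, the RPA subunit Rfa2 forms large clumps in DAPI-poor regions. Lowering the axis protein Red1 makes them more frequent in dmc1Δ rad51Δ cells, and they are common in rad50S cells, which cannot resect. Whether this carries over to your mice is unproven, so start with a check.

1. Prepare both genotypes together, include DAPI, and keep exposures identical and below saturation. Use SYCP3 to match stages closely.

2. Have someone blind the images. In about 100 nuclei per genotype, drawn from all the animals, score whether large RPA2 masses occupy DAPI-poor areas. This step determines the rest of the image analysis.

3. If there are few or none, count foci and measure background-subtracted intensity in the ordinary way. No clump correction is needed.

4. If they are common, report the fraction of nuclei containing them separately from the axial foci, and don't rank resection by total brightness. Masking them is the first thing to try, with intensities shown both ways, although it isn't a validated measure of resection.

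5. In that case, also stain a control lacking resected meiotic breaks. Yeast workers use rad50S, but don't assume that the allele behaves alike in mice. Spo11-null spermatocytes will show what staining arises without programmed breaks.

6. Estimate break numbers independently. Even perfectly focal RPA staining can rise because there are more breaks or because repair is slower, with no change in tract length.

Your question is specifically about how far resection goes, and DNA methods such as S1-seq or END-seq map those endpoints at mouse hotspots. Reserve one testis from each animal for that assay, spread the other, and base the claim about length on the mapped endpoints.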